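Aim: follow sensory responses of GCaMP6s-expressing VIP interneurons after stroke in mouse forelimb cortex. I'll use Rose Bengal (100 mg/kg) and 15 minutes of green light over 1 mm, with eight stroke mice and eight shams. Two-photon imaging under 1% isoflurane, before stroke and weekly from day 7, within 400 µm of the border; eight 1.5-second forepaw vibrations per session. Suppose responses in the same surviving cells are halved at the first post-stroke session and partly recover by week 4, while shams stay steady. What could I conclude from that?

The first thing I'd consider is whether the cells could simply be harder to measure near an infarct. Swelling, scattering and altered background fluorescence all change after stroke, and shams won't reproduce them. However, simple dimming scales the response and baseline together, so it largely cancels in ΔF/F. To halve the response artificially, added background or raised resting fluorescence would need to roughly double the baseline. That can happen in damaged cells at the very edge, but it is unlikely across cells you can clearly reidentify at day 7, when the worst oedema has passed and the Rose Bengal has long cleared. Baseline brightness and neuropil signal in your existing images will show whether anything that large occurred.

Isoflurane also dampens cortical responses, and injured cortex could be somewhat more sensitive to it. But the same light level is used throughout, each cell is compared with itself, and steady shams argue against drift from repeated anaesthesia, imaging or indicator expression. This limits the finding to the anaesthetised state without giving you a good reason to doubt it.

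Finally, choosing cells because they responded strongly before stroke could produce an apparent decline through regression to the mean, especially with eight trials. That would affect shams too, and would not explain the later recovery. Following the same survivors also means that cell loss cannot account for the fall in the average.

You could conclude that stroke weakens forepaw-evoked calcium responses in surviving peri-infarct VIP interneurons to about half at one week, with partial recovery by week 4, under light isoflurane. This most likely reflects reduced evoked firing. The experiment leaves open whether the cause is weaker sensory input or lower intrinsic excitability, whether other neuron types change similarly, and whether the rebound contributes to recovery of paw function.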